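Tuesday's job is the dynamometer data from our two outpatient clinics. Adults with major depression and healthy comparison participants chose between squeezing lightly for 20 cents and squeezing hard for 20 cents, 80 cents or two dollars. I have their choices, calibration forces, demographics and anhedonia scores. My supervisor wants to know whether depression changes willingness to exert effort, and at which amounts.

My habit would be to put everyone into a mixed model and trust the random effects to handle unusual people. But those effects assume a normal distribution, which may fit badly if a cluster squeezes hard every time, even for the same 20 cents.

Such people can be about three times as common among patients. With a share p of them, and a hard-choice rate f in the others, I would observe p + (1 − p)f. If p were a quarter versus a twelfth, and f were 0.2 in both groups, patients would lead by about 13 percentage points. I could mistake that for greater willingness at 20 cents while missing a shortfall at two dollars in the remaining patients.

I'll fix the plan before running anything. First I'll plot everyone's hard-choice proportions by amount, marking always-hard and always-easy people separately. I'll report the counts by group and use Fisher's exact test. Findings elsewhere are mixed, so I need our own rates. If they are low and balanced, little should change.

Most importantly, I'll run the identical model with and without those people, with the full sample as primary. It will be a mixed logistic regression with group, reward, their interaction, age, sex, clinic, and participant intercepts and slopes. Each run gets group contrasts and confidence intervals at all three amounts and for highest minus lowest.

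Then I'll compare flagged and other participants on symptoms and calibration force, adjusting for diagnosis, and check the anhedonia association in both samples. I won't call them highly motivated, since the squeeze may have been undemanding or they may have followed a shortcut.

Dropping them selects on the outcome and pulls down whichever group loses more always-hard members. If the runs disagree, I'll present the frequency of inflexibility and the difference among flexible responders as two findings. I should also check our power with a quarter of the patients gone.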